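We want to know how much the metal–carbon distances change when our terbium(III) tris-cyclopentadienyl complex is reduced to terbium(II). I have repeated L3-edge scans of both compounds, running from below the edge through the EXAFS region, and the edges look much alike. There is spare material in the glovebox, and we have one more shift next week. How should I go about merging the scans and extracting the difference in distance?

Before merging anything, take the second derivative of each edge and check that the reduced sample lacks the precursor's extra minimum 2–3 eV below the white line, the main peak. Oxidized scans would give you distances for the wrong material. An overlay cannot rule this out, because Tb(II) in these ligands is 4f⁸5d¹, and the diffuse 5d electron lowers the peak by no more than about 1 eV.

1. Use your shift to measure the reduced complex, the precursor and a 1:1 mixture with identical settings and a simultaneous calibration foil. Work under vacuum at 100 K or below with an unfocused beam. A focused beam at room temperature can oxidize such samples within seconds.
2. Calibrate and normalize the spectra, then calculate d²μ/dE² with a common grid and smoothing. Smooth only enough to make the precursor's shoulder repeat between scans.
3. Locate that shoulder's minimum in the precursor, keeping it distinct from the white line's own minimum.
4. Accept the sample as predominantly divalent only if the feature is absent while both precursor and mixture show it at comparable noise. A weakened minimum signals Tb(III). If the mixture shows nothing, the test is inconclusive.
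5. Compare early and late scans, including your existing ones, and exclude those in which the minimum appears.
6. Verify that the peak maximum, where dμ/dE = 0, sits slightly below the precursor's.
7. After collecting your EXAFS, expose the sample to air and rescan. The peak should move to the trivalent position. Look for the shoulder too, although decomposition products may lack it.
8. Merge the accepted scans, fit both compounds over matching ranges, and subtract the distances, propagating their uncertainties.

The check has no established detection limit, so some Tb(III) could still bias the fit. Measure a series of known mixtures before attaching a purity figure to your result.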